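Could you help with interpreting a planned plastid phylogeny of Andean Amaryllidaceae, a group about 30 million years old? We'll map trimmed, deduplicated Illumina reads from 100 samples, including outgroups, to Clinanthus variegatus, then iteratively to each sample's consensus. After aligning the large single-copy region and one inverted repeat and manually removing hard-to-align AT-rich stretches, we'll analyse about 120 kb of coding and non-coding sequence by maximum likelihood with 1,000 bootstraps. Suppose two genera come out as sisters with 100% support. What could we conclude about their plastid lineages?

You could conclude, with strong support, that the plastid lineages of those two genera are each other's closest relatives among the taxa you sampled.

About 120 kb should supply plenty of informative sites for a group of this age, and your outgroups provide the root. Using only one inverted repeat avoids counting the same sites twice, while remapping to each sample's own consensus reduces any pull towards the Clinanthus reference.

Could the faster-evolving non-coding DNA have joined the genera through false similarities? That would require enough repeated substitutions, or enough consistently misaligned sequence, to outweigh the real signal. Plastid DNA evolves slowly, however. At roughly one to two substitutions per thousand sites per million years, even the most distant members of the group should differ at only around a tenth of their non-coding sites or fewer, and close genera at far fewer. That is well short of saturation and generally easy to align. You are also removing the AT-rich stretches where alignment errors concentrate, and scattered remaining errors are unlikely to favour one pairing consistently. At this depth, spacers and introns provide much of the useful resolution, so keep them.

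A suitable sentence would be: "Maximum-likelihood analysis of approximately 120 kb recovered the plastid lineages of genus A and genus B as sisters, with 100% bootstrap support."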